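If you saw a short-branched neuron in one fly brain after another, you might announce a new cell type. But the genetic line used to light up those neurons can apparently shorten them, possibly because it is toxic. Every brain shares that line, so you need an independent view, such as electron microscopy.

The general difficulty is that a marker inside a living cell can reshape what it marks, and repetition will never expose this.

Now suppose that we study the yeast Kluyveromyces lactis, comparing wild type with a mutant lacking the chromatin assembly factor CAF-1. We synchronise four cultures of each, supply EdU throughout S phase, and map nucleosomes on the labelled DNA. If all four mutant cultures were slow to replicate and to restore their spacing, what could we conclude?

Notice that we would never have seen a cell replicate without the marker. EdU takes the place of the fly line, our cultures are the repeated brains, and the delay is the short branch. We could be exaggerating the mutant's defect, and doing so very reproducibly.

There is a specific reason for suspicion. In Saccharomyces cerevisiae, wild type tolerates 50 μM EdU, yet the CAF-1 mutant cac1Δ can suffer checkpoint activation and a severely impaired S phase. The evidence is slight, the cause is unknown, and our species may differ. So first measure S-phase progression and checkpoint activation in both strains, with and without EdU. A delay that belongs to the mutation should persist unchanged without the label. If EdU contributes, adapt the density method: grow both strains on heavy isotopes, let them replicate in light medium, and purify the heavy-light nucleosomal DNA on CsCl gradients.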